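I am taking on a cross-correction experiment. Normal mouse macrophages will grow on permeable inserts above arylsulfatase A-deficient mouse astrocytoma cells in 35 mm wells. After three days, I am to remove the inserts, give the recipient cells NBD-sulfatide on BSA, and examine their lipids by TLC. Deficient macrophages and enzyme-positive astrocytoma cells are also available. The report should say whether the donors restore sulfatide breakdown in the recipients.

The recipients may acquire only a little enzyme, so I can't afford weak labeling. Inserts or no inserts, these are deficient astrocytoma cells, and FuGENE HD gives them three to four times the label that BSA does. It beats ExGen 500, TurboFect and Lipofectamine 2000 as well, so that settles the carrier.

I also need two samples per well. Human fibroblasts show their products far more strongly in the medium, and until I know how my recipients split theirs, I'll extract both medium and cells.

My groups will be normal donors, deficient donors, no donors, and enzyme-positive astrocytoma cells. I'll seed thinly enough that they are still subconfluent when the inserts come out.

Each well then receives 5 nmol NBD-sulfatide, first dissolved in 1.5 µL methanol and combined with 1.5 µL FuGENE HD. After 6 hours at 37 °C, I wash, replace the medium, and harvest 18 hours later.

Each medium sample goes onto a 2 mL C18 column primed with 1 mL methanol and 2 × 1 mL water. I rinse with 4 × 1 mL of 4 mM HCl, elute in 6 mL chloroform/methanol (1:1), evaporate, and reconstitute in 200 µL of the elution solvent. Plates run in chloroform/methanol/acetic acid (190:9:1), with NBD-tagged sulfatide, galactosylceramide and fatty acid as markers. The scanner settings are 473 nm excitation and 537 nm emission.

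In the report, I can safely write that the carrier was chosen for higher cell-associated label. Claiming fourfold greater lysosomal delivery would overreach, since some lipid could remain outside. Attributing the gain to positive charge would also go too far, as simple dispersal could explain it. Nor can I claim rescue from fatty acid, which even deficient macrophages release.

I will report cross-correction only if normal donors raise recipient galactosylceramide above both negative controls.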